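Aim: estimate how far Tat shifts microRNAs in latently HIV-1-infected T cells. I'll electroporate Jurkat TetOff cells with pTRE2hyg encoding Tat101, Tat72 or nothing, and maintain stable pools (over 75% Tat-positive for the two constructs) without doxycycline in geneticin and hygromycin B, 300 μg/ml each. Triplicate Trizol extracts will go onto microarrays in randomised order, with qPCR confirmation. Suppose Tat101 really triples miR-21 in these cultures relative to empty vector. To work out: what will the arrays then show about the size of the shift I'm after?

Let's follow the signal back from the array. A spot responds to how much miR-21 is in the extract, averaged over the culture. If our Tat101 pool really has three times as much as the empty-vector pool, we should see a clear increase. Arrays often compress ratios, so we might get roughly two- to threefold, with qPCR nearer three.

Could something else give or hide that signal? The antibiotics stress cells, but all the pools receive them. Tat-negative cells dilute the effect, but only slightly: with 75% positive, a threefold average implies about 3.7-fold in the expressing cells. Neither changes the picture much.

Now we put the cells we measured beside the cells we care about. Without doxycycline, the TetOff promoter is on, so our pools make Tat continuously through weeks of selection. In a latently infected cell, Tat depends on the viral LTR, which is largely silent. Having little or no Tat is part of what keeps that cell latent. The natural reservoir is also mostly resting memory T cells, whereas Jurkat cells are dividing leukaemic cells with a different microRNA baseline.

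So suppose Tat shifts miR-21 not at all during latency. What would our arrays show? They would show the same increase, and qPCR would confirm it, because both measure cultures in which we forced Tat expression. This gap is large enough to account for the entire effect.

We should therefore expect about threefold, or somewhat less, and read it as the effect of sustained Tat101 expression in Jurkat cells. It doesn't give us the size of the shift in latency, which is probably much smaller and could be zero. To estimate that, we need to measure Tat and miR-21 in an established latency model against matched uninfected cells, ideally resting primary cells. Titrating doxycycline in our pools would also show whether any response survives as Tat approaches those levels.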